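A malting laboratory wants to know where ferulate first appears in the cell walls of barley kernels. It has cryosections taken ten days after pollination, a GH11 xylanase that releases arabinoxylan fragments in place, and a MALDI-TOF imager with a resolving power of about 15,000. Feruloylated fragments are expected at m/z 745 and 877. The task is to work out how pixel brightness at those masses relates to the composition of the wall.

Begin with the ions. Each sodiated fragment appears at

m/z = 41.000 + 132.042 × pentoses + 42.011 × acetyls + 176.047 × feruloyls.

Four pentoses with one feruloyl give 745.215. Five pentoses with one acetyl give 743.221, but natural heavy isotopes place an M+2 satellite, roughly a tenth as intense, near 745.227. Separating these takes resolving power around 70,000, so this instrument records their sum:

I(745) ≈ feruloylated signal + 0.1 × I(743).

Adding a pentose gives the same relation for 877 and 875.

When acetylation is heavy and ferulate scarce, as in young wheat, the second term dominates and brightness reports acetylation. Subtraction leaves a small, uncertain difference, so it is better to eliminate the term physically. Alkali would erase both terms, which means the removal must be selective.

It follows that the sections should receive xylanase together with a ferulate-sparing acetylxylan esterase, dosed until 743 and 875 disappear. The surviving 745 and 877 can then be mapped relative to nonferuloylated fragments.

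Barley may differ from wheat, so look for 42 Da acetyl ladders in an adjacent section digested without esterase.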